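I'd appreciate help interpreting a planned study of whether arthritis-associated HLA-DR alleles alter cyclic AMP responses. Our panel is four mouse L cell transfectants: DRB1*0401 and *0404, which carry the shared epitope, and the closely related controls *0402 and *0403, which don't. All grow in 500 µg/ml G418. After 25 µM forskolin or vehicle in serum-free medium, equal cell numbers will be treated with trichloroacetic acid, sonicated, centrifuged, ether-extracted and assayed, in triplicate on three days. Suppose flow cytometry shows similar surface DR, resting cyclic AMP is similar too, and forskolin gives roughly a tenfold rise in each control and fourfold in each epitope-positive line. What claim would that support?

The assay responds to the cyclic AMP present when acid stops metabolism, which is the balance of synthesis, breakdown and export. Forskolin stimulates adenylyl cyclase directly, and similar resting levels mean that the fold changes reflect different stimulated amounts. G418 exposure and extraction are common to all four lines, and surface DR is matched. If the allele made no difference, the responses should be similar or vary without regard to the epitope.

One possibility is that the control alleles enhance the response. A general effect of transfection or DR expression would occur in both groups, however. To explain this pattern, both control alleles would need a specific 2.5-fold effect that both epitope alleles lack, which would still be an allele-dependent difference. Parental or vector-only cells would help show which pair had moved, but the relative comparison stands without them.

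Another possibility is that the lines differ incidentally in cyclase or phosphodiesterase activity. That would require large differences that happen to follow the epitope while agreeing closely within each pair. Two lines per group cannot exclude this, but it is the less likely reading.

The result would support the claim that, in these L cell transfectants, shared-epitope alleles are associated with blunted forskolin-stimulated cyclic AMP accumulation relative to closely related control alleles. Stimulated levels are about 60% lower despite similar resting levels and surface DR. Whether synthesis falls or removal rises, and whether this contributes to arthritis, would remain separate questions.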